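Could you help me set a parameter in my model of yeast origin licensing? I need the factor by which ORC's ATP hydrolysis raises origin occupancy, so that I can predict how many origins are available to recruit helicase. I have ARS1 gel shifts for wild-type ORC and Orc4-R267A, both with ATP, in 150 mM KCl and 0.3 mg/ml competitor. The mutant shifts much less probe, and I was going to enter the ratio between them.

That ratio would build a false hydrolysis requirement into every prediction. Although R267A looks normal in mild footprinting, in your buffer it lacks the roughly sevenfold boost that ATP gives wild-type binding. Wild type keeps that boost when hydrolysis is suppressed with ATPγS.

Run wild-type ORC with each nucleotide on one gel, below saturation, checking ATPγS turnover if incubations are long. Calculate shifted/(shifted + free), then divide the ATP value by the ATPγS value. Enter that factor, which should be near one. It describes occupancy only, so measure dissociation separately if your model needs rates.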